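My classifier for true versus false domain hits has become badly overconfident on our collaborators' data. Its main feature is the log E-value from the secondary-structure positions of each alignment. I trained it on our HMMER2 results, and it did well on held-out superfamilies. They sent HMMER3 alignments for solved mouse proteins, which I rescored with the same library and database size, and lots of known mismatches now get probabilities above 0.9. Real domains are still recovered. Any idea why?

The likeliest cause is the change of program. HMMER3's reported false hits tend to get smaller structural E-values than those from HMMER2's default glocal mode, reaching values your classifier learned to associate with real domains. Passing the same fraction of them can take a cutoff roughly 100 to 1,000 times stricter. Selection probably contributes: glocal searches report many poor full-length alignments, while HMMER3 keeps the best local stretches and filters out most easy negatives. Their score statistics also differ.

Run a few hundred of the mouse proteins through your HMMER2 pipeline. If the mismatches drop back to low probabilities, the software change is responsible. Check too that your rescoring uses each version's own calibration parameters.

Then retrain on HMMER3 alignments, adding the fraction of the model's structured positions covered as a feature, and check calibration on held-out superfamilies. If labels are scarce, realign their candidates with HMMER2 and keep your existing classifier.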